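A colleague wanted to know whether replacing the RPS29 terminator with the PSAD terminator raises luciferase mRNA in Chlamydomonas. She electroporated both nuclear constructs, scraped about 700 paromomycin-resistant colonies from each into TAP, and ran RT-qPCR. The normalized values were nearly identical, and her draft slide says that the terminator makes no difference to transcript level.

That conclusion is premature, because she never counted expressers. They are often a minority, and pooled transcript can then sit too near background to show a difference. She should assay luciferase in about 160 clones per construct. If few express, she should retest the best five of each and extract their RNA, reporting a comparison of top expressers with the fraction positive stated separately. This concern has limited support and varies between labs, so she should check her Cq values against parental and no-reverse-transcriptase controls and see whether mRNA follows activity.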